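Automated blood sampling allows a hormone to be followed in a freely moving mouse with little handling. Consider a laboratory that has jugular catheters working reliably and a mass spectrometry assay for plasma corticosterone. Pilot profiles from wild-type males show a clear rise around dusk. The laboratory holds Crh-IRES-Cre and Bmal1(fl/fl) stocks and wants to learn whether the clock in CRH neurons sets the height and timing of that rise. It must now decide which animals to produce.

The knockout for this experiment should carry two copies of Cre. Convention favors one, but Crh(Cre/+); Bmal1(fl/fl) mice retain BMAL1 in paraventricular (PVN) CRH neurons, presumably through incomplete recombination. Even a flawless sampler would record a normal rhythm and make the clock appear dispensable.

1. Cross the stocks and select Crh(Cre/+); Bmal1(fl/+) offspring.
2. Mate these to Bmal1(fl/fl) mice and select Crh(Cre/+); Bmal1(fl/fl) offspring.
3. Intercross them. One quarter of the pups will be Crh(Cre/Cre) knockouts, and the remainder serve as controls. Genotype both the wild-type and knock-in Crh alleles to establish copy number.
4. Raise Crh(Cre/Cre); Bmal1(+/+) mice to test for effects of the insertion itself. Abandon homozygosity if these animals are abnormal or the insertion disables Crh.
5. Before expanding the colony, co-stain CRH and BMAL1 in one-copy and two-copy floxed mice, giving intraventricular colchicine 24 hours before perfusion. Knockouts should have normal numbers of CRH neurons that lack BMAL1, while neighboring cells and the suprachiasmatic nucleus retain it.
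6. Allow surgical recovery and a week of habituation, then switch to constant darkness, since a light cycle can drive these neurons without BMAL1. After one day, sample across three days within safe blood volume limits.
7. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. These windows were devised for feces, which lag plasma, so check them against the pilot profiles. Apply a Rayleigh test to individual peak times, and expect lower, more scattered peaks in knockouts.

Pool controls only if they retain BMAL1 and have similar rhythms. The evidence is limited to males and results vary among laboratories, so treat the staining as the test of whether this holds in your colony. Attributing an effect specifically to the PVN requires local manipulation.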